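When a cloned piece of environmental DNA assembles into two segments, a quick reader sees one insert with a gap. The clone may actually contain two unrelated inserts and two copies of the carrier DNA. Short reads collapse the identical copies, hiding the arrangement. In general, a method that misses a boundary assigns two things' contents to one.

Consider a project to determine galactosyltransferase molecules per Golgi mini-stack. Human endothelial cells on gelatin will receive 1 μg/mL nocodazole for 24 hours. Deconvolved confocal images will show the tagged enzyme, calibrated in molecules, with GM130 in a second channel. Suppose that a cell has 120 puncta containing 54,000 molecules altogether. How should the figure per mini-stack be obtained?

The denominator is a count of packages whose contents are unverified, and any double package raises the apparent share per unit. A punctum corresponds to the clone and a mini-stack to an insert, so simple division, giving 450, may overstate the answer. Total length cannot expose a double clone, but length is useful here because stacks have a characteristic size.

Nocodazole can leave roughly half of endothelial Golgi objects as dimers. Published experience is inconsistent, so the fraction must be measured in each system.

Segment on GM130 without splitting touching pairs, and measure each object's length, L. Assign it n = max(1, round(L/l)) stacks, where l is about 0.6 μm, preferably established by electron microscopy. If 60 objects score one and 60 score two, there are 180 stacks with 300 molecules each, and simple division was 1.5-fold high. Confirm pairing in a subset at higher resolution, and compare the result with the single-length objects alone, which should also average about 300.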